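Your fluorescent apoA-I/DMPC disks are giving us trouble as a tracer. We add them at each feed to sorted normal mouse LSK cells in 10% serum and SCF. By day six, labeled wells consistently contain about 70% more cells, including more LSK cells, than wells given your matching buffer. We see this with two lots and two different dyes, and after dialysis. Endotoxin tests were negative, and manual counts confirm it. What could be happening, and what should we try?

Most likely the disks themselves are expanding the cells. Even without cargo, apoA-I/DMPC disks can raise both total and LSK numbers over several days in serum and SCF. Two lots, two dyes, dialysis and negative endotoxin also argue against the label or a contaminant. The mechanism is unknown, though the disks accept cholesterol from cells, supply phospholipid and exchange lipids with serum lipoproteins, any of which could change the response to SCF.

To confirm it, compare buffer, labeled disks, unlabeled disks, lipid-free apoA-I and DMPC vesicles at matched protein and lipid doses, including a threefold dilution series of the disks over the full six days. If unlabeled disks reproduce the gain, the carrier is responsible, and the component arms will show whether protein, lipid or the assembled particle is needed. Add EdU and annexin V around day three to separate division from survival. A follow-up in serum-free medium would test serum dependence.

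For tracing, use the lowest detectable dose that leaves counts unchanged, or give a single pulse of one to two hours before harvest. If you need continuous labeling, give every comparison group the same disk dose. Report signal per cell within each gate and include an early time point, since extra divisions can dilute the label and change the population. Bear in mind that lipid dyes can transfer without whole-particle uptake.

The extra LSK cells may be worth pursuing in their own right. Check CD150, CD48 and colony output first, since Sca-1 can rise in culture, and use competitive transplantation before calling it stem cell expansion.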